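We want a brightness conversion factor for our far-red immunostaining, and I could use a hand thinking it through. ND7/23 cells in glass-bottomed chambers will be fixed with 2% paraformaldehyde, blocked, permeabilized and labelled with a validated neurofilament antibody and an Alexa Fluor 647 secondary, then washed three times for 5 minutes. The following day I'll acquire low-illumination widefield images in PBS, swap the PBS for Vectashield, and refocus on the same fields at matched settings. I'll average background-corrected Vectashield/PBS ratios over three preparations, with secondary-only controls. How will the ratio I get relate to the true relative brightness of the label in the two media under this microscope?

Your ratio should be a good estimate of the label's true relative brightness in the two media, and you can use it as the conversion factor for this microscope and these settings.

Imaging the same fields cancels differences in neurofilament content and labelling density. Refocusing handles the focal shift, low illumination keeps bleaching small, and background correction removes the medium's own fluorescence. Any change in light collection caused by Vectashield's higher refractive index properly belongs in a factor for your instrument.

Antibody lost during the swap would lower the ratio, but a substantial fraction would have to detach between the two images. The antigen is fixed in place, and loosely bound antibody has already had three washes and a night to come off. What remains typically dissociates over many hours or longer, so one gentle exchange lasting minutes should remove very little.

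Calculate each ratio using the background measured in that medium, average within each preparation, and report the mean and spread of the three. If the signal drops substantially, you can attribute that to Vectashield.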